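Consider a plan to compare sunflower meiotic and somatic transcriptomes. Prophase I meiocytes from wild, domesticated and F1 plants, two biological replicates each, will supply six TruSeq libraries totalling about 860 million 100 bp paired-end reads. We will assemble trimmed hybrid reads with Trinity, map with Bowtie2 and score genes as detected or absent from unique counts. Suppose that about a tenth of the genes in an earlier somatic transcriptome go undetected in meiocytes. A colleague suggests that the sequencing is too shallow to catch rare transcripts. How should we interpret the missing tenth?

To be counted, a transcript must enter the library, be sequenced, find a reference and map uniquely. Sampling is unlikely to be the main loss. Even if 860 million reads means 430 million pairs and only half are usable, a transcript contributing one fragment in ten million should yield roughly 20 pairs, with a negligible chance of yielding none. Shallow sequencing could explain the missing tenth only if most of those genes lay around one fragment in a hundred million or below, which is already close to silence. Scant meiocyte RNA could lose molecules before amplification, but six independent libraries make consistent loss of appreciably expressed genes unlikely unless all are heavily duplicated.

Assembly is a narrower step, because only the hybrid's reads, roughly a third of the total, build the reference. A very rare transcript, or one expressed only in a parent, may have no contig to receive its reads. However, the hybrid carries both parental genomes and is still deeply sequenced, so this should mainly affect marginal cases.

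At counting, reads shared among Trinity isoforms, alleles or close paralogs may be discarded as non-unique. That can reduce counts substantially, but complete disappearance requires essentially no distinguishing fragments. It should affect a minority if uniqueness is assessed per gene. Mapping all meiocyte reads directly to the somatic transcriptome, retaining multiple matches, would reveal both these losses and the assembly omissions.

The missing tenth is best read as mostly genes that are off or expressed at extremely low levels in prophase I meiocytes. That proportion is unsurprising for one specialized cell type compared with somatic tissues containing many. More sequencing would probably recover some trace transcripts without changing the interpretation, and subsampling the existing reads should show detection nearing a plateau. The genes should be reported as undetected in meiocytes at this depth.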